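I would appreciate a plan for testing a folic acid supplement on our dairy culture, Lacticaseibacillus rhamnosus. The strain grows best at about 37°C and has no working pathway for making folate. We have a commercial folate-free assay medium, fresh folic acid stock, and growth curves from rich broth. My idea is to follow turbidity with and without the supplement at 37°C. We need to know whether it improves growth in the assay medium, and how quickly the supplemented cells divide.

Your design will answer that, so keep the incubator at 37°C.

I would suggest several temperatures for an organism that produced its own folate, because self-sufficiency at the optimum can hide a benefit elsewhere. That pattern has uneven support across labs and needs checking strain by strain. Yours cannot produce folate, so its requirement will show at the optimum.

1. Wash the starter in folate-free medium and dilute it heavily, since rich broth carries the vitamin over.
2. Inoculate matched cultures with and without folic acid, using a dose at the top of the medium supplier's assay range. Include blanks and three independent starters, and protect the stock from light.
3. Record OD for at least lag + doubling time × log2(target OD/starting OD), allowing for slower growth than in broth.
4. Take the exponential-phase slope of ln(blank-corrected OD) against time, and divide ln2 by it to get the doubling time.

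Expect sustained growth only with folic acid. If both sets grow, investigate carryover, background folate or contamination.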